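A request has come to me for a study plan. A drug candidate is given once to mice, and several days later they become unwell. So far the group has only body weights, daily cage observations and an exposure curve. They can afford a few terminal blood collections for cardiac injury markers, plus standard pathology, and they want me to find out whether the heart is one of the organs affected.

What catches my eye is the gap of several days between dosing and illness. Heart cells could be leaking throughout the early part of it while the mice look healthy. By the time anyone sees a sick animal, the markers may be back to normal with the damage still there. A bleed at peak exposure could just as easily come before any release.

So I will spend my first two collections at about 24 and 48 hours, and a third at 6–8 hours if I get one. I want both days because troponin falls after 36 hours in some hands and remains plainly elevated at 48 in others. Only then would I add a bleed during illness. Each time gets vehicle controls bled identically, avoiding cardiac puncture.

Standard pathology will not reliably catch what I miss, so I will save tissue in glutaraldehyde for electron microscopy and believe raised troponin over a clean slide.

With labs reporting such mixed results, this schedule may not fit our compound. I will propose a small time course to check it and confine any negative claim to the sampled times.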